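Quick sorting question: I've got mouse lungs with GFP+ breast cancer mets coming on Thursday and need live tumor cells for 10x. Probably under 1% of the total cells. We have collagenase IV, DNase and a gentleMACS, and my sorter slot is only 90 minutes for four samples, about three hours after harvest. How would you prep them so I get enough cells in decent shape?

I'd do a short digest and deplete mouse cells magnetically before sorting. You have about 20 minutes per sample, which at 5,000 events per second is six million events. At 0.5% tumor, that's only 30,000 cells before losses. For human tumor cells, order a mouse cell depletion kit now. For a mouse line, use CD45 and CD31 beads.

Perfuse through the right ventricle with 10 mL cold PBS. If you can see GFP foci, trim away uninvolved lung, unless you also want solitary cells. Mince into 5 mL RPMI with 1 to 2 mg/mL collagenase IV and 100 µg/mL DNase. Digest all four in parallel for 30 minutes at 37°C with agitation, with a brief, gentle run in C tubes before and after.

Keep everything cold from there. Quench with medium containing serum, strain at 70 µm, spin at 300 g for five minutes, and lyse red cells for one to two minutes. Allow 40 minutes for depletion on LS columns, splitting samples to avoid overloading. Resuspend at about five million cells per mL in PBS with 1% BSA, add DAPI, and filter again. The whole prep should take just over two hours.

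Use a 100 µm nozzle and gate live singlets on GFP against an empty PE channel, with a tumor-free lung as your control, because alveolar macrophages are very autofluorescent. Keep scatter gates generous for large tumor cells. Collect into BSA-coated 1.5 mL tubes containing medium without EDTA, aiming for 30,000 to 50,000 cells, since washing can cost half. Spin once in a swinging bucket, resuspend at 700 to 1,200 cells per µL, and load within 30 minutes, ideally above 80% viability.

If the beads won't arrive, sort in yield mode and remove host cells computationally. If counts are low, pool within groups, hashtagging beforehand to retain mouse identity. A rehearsal with a spare lung spiked with GFP cells will check your timing and recovery before Thursday.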